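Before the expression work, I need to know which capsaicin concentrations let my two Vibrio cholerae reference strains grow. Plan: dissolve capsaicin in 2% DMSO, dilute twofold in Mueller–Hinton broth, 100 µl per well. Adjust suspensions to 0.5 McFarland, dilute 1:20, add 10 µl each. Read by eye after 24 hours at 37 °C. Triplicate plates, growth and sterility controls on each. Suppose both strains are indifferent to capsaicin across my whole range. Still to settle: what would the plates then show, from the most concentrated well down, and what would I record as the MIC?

Let's start with what our eyes detect, which is cloudiness or a pellet. We put roughly 7 × 10⁵ cells per ml into each well, too few to see, and uninhibited V. cholerae will make that broth obviously turbid by 24 hours.

Could the solvent clear a well and imitate capsaicin activity? We have at most about 2% DMSO, or 1% if the first well is already diluted twofold, and it halves at each step. Preventing visible growth generally takes several times that. Slight slowing at the top would not change an overnight reading.

Could something else supply the cloudiness? Capsaicin is poorly soluble in water, so concentrated wells might contain haze or crystals. That could conceal inhibition, but we are supposing there is none, so these wells will contain real growth too. An uninoculated capsaicin series would distinguish the two and flag concentrations that are not fully dissolved.

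So we expect growth in every well, from the most concentrated down, for both strains, resembling the growth controls, while the sterility controls stay clear. We record the MIC as greater than the highest final concentration tested, allowing for the dilution from 100 to 110 µl. All the tested concentrations permit growth.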